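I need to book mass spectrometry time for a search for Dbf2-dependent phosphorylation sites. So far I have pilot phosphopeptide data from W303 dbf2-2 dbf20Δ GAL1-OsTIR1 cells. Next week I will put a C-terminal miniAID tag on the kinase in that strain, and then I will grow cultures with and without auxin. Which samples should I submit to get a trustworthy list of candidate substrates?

Delay the booking, because that strain will be inviable. One or three repeats cripple your only remaining Dbf2-type kinase, even uninduced. First introduce dominant CDC14-TAB6-1, which loosens Cdc14 anchoring downstream, and then add 3×miniAID at 25°C. Confirm that clones grow normally but stop on galactose plus auxin, and choose the harvest time by western blot.

Submit tagged and untagged cultures, each with and without auxin, all carrying the bypass and matched for sugar, temperature and cell-cycle stage. Deregulated Cdc14 alters phosphorylation itself, so your pilot data cannot serve as the control.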